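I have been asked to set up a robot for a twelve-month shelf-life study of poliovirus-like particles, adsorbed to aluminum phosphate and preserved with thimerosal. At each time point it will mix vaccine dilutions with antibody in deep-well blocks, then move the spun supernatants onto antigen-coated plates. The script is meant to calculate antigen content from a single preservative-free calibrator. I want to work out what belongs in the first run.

The first run must compare wells with and without thimerosal, using dilution series of antigen-free placebo and unstressed vaccine at 100% and 50% strength. Spinning leaves the preservative in the liquid the robot transfers. At 0.005%, it gives type 1 and type 3 particle curves a lower ceiling and a different slope, no heat required. I should expect the same here, and a script that treats dimmer wells as extra antigen could inflate content.

A dimmer placebo tells me the assay is affected. Changes restricted to vaccine wells mean I should examine the particles. With neither, the calibrator stays.

Against interference, I'll trial an unstressed 4 °C calibrator with the vaccine's full composition. The script will reuse its logistic top, bottom and slope, then report 100 × calibrator EC50/sample EC50. Over twelve months, any decay in that calibrator will be invisible, so I'll carry preservative-free vials with their own reference, comparing references for damage only after eliminating interference.

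I'll release the script at 80–120% recovery and at most 20% relative standard deviation. Failing that, I'll try equal thimerosal in every well.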